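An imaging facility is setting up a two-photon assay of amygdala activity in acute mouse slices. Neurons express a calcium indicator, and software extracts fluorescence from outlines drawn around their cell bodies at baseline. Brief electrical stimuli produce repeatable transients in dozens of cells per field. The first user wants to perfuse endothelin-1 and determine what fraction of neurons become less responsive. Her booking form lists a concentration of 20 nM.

Begin with what produces the signal. Approximately,

Measured transient = spikes evoked × fluorescence per spike × fraction of the cell within the sampled region.

A smaller transient indicates less firing only if the other factors stay constant. Yet slices contain living vessels, which endothelin-1 constricts at 1 nM and above. Any resulting movement can carry cells out of their outlines or the focal plane, or shift tissue away from the stimulating electrode. Injury is also possible. At 20 nM, an unresponsive field therefore cannot establish neuronal receptor signaling.

Registration within one plane cannot recover a cell that has left it. Vehicle does not reproduce constriction, and receptor blockers can prevent it along with any neuronal response. It follows that the dose must be too low to contract the vessels.

1. Bring the stock to 100 nM through serial dilutions. For each 50 mL reservoir, use 25 µL for 50 pM, 50 µL for 100 pM or 100 µL for 200 pM.
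2. Frame a large vessel alongside the neurons, and record its width and the cell positions before and during exposure. Change slices between doses.
3. Work at the greatest concentration that preserves vessel width, position and focus for 30 minutes, probably about 200 pM. In a few patched cells, verify that series resistance also stays within 15% of baseline.
4. Count cells with reduced responses relative to vehicle slices imaged for the same duration. In the patched cells, use 500 ms steps from 0 to 500 pA to check firing and threshold current. Expect partial suppression, with spikes still available under strong drive.
5. Examine receptor dependence at this concentration, including slices given antagonist alone, because ETB blockade can raise activity.

The 200 pM estimate comes from limited patch-clamp evidence, so the vessel images from this rig should have the final say.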